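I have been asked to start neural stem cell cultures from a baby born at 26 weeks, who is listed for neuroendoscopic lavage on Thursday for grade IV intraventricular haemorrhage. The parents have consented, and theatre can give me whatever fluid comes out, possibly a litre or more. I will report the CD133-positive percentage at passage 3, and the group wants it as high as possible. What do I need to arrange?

That litre is tempting, but most of it will be lavage, which would leave me with only about a quarter of my cells CD133-positive at passage 3. The bloody cerebrospinal fluid that comes out before irrigation should give me around two thirds. Tipping the two together would probably drag that down, so they have to stay apart from the start. I will ring the surgeon on Wednesday and request that opening draw in its own labelled 50 mL syringe, taken before any irrigation fluid goes in. My main culture will come from that alone.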